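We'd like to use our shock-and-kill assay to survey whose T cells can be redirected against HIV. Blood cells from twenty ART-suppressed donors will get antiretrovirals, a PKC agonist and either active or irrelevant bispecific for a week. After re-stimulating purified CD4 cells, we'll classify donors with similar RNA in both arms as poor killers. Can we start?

Your classification rests on a reference that is itself heavily treated. If a reference has already travelled partway towards the expected outcome, the remaining difference understates the effect. Mice lacking one copy of the cilia gene Ift88 in muscle stem cells can already regenerate less well, for example, so using them as controls makes losing both copies look milder.

Here, the agonist alone can lower re-stimulated RNA, perhaps in half of donors, though evidence is thin and the mechanism unknown. People with capable T cells could therefore be labelled poor killers.

Before starting, add replicate vehicle and agonist-only arms for all twenty, since a pilot in others won't identify who is affected. Decide in advance what drop exceeds replicate noise. Where a donor shows that drop and no added bispecific benefit, record "inconclusive", and report all donors both together and grouped by agonist effect.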